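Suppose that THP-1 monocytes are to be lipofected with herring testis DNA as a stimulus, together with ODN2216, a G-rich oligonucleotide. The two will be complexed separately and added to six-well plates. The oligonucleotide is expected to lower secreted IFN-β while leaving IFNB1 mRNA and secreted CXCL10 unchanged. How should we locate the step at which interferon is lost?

Competition for packaging into lipid is the obvious objection, but separate complexing deals with that.

The subtler difficulty is the temptation to cross a whole process off the list because one of its products persists. Translation does not fall evenly across messages, so a favoured transcript can remain productive while most others go idle. Here the persistent product is CXCL10. Crossing off translation on its account would understate the stress on the cells and send the search downstream, to secretion or the ELISA.

In these cells, lipofected ODN2216-like DNA can sharply reduce global translation and lower viability while CXCL10 escapes. Its secretion is therefore no evidence of health, and the search should begin at the ribosome.

Compare the oligonucleotide with an equal mass of a version whose terminal guanines are thymines, including untreated cells and a viability measurement. About eight hours after transfection, add 100 µg/ml cycloheximide, resolve cytosolic lysate on 10–50% sucrose, and look for polysome loss at 254 nm. Collect four fractions and add equal foreign RNA before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum. Selective escape appears as IFNB1 shifting lighter and CXCL10 heavier.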